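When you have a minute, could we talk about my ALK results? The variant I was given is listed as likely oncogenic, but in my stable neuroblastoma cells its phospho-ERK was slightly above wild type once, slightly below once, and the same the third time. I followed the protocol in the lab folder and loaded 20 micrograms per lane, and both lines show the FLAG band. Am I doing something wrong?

Probably not. Results scattered around wild type usually mean there's no detectable difference under those conditions. My best bet is that background ERK activity is hiding any effect. Serum drives ERK, and many neuroblastoma lines already have an active pathway: SH-SY5Y and Kelly carry ALK F1174L, and SK-N-AS has mutant NRAS. Look up your line first, because starvation won't fix that.

The next possibility is expression. Overexpressed wild type ALK can activate itself, and a FLAG band in both lines doesn't mean equal amounts, so quantify those bands. The variant could also need ligand or simply be inactive. "Likely oncogenic" doesn't always rest on functional experiments, so read the evidence behind the listing.

Next time, run empty vector, wild type, your variant and F1174L as a positive control, if we have it. Plate at equal density, starve overnight in 0.5% serum, and treat each with vehicle or 100 nM lorlatinib for two hours. Lyse on ice with fresh phosphatase inhibitors. Your 20 micrograms is fine. Blot for phospho-ALK (Y1604), total ALK, phospho-ERK and total ERK, and make phospho-ALK over total ALK your main readout, since it's more direct.

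If phospho-ERK is already high in empty vector, background is the problem, and lorlatinib will show whether endogenous ALK is responsible. If wild type and F1174L both give strong phospho-ALK, try lower, matched expression. If F1174L clearly beats wild type and your variant doesn't across three repeats, the assay works, and I'd try a 15 to 30 minute ALKAL2 stimulation to check the ligand response.

Should the background stay high, move to NIH 3T3 focus formation or IL-3-independent growth in Ba/F3 cells, which can reveal weak activity. A well-controlled negative is a useful result too. Bring the three blots along and we can go through them together.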